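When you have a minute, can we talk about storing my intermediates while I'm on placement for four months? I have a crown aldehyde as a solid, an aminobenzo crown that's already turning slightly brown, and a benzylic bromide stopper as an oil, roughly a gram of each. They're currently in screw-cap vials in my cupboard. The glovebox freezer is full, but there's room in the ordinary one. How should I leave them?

The ordinary freezer at about −20 °C is fine for all three, provided they're dry and well sealed. I'd deal with them in this order.

1. The aminobenzo crown is oxidising in air, although slight browning often means very little impurity. If the NMR is clean, dry it under vacuum and store it under argon or nitrogen in an amber vial. Otherwise, purify it first. The hydrochloride salt keeps better, if you don't mind freeing the amine later.

2. The benzylic bromide is sensitive to moisture and light, and liberated HBr speeds its decomposition. If it's discoloured or acidic, pass it quickly through a short silica plug, provided it survives TLC. Remove the solvent without much heat and store it under inert gas in amber glass. Handle it in the hood, as it may be lachrymatory.

3. The crown aldehyde should be the least trouble. Dry it and flush the vial to limit oxidation to the acid.

Use PTFE-lined caps and put the vials in sealed jars with desiccant, giving the bromide its own jar. Label them with your name, the mass and your return date, save a current NMR of each, and ask a labmate to move them if the freezer is defrosted.

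When you're back, let the jars reach room temperature before opening, and rerun the spectra before using anything.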